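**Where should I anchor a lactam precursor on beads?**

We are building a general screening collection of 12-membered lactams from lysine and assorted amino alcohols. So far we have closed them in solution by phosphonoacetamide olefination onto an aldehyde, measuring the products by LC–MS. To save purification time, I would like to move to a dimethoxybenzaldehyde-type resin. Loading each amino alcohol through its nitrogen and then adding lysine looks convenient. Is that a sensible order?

**Best answer:** Anchor through the lysine ε-nitrogen instead. Your linker acts as a large dimethoxybenzyl substituent, and your proposed order puts it on the amide adjoining the future aldehyde. In solution, a 2,4-dimethoxybenzyl (Dmb) group there can suppress closure completely, most likely through hindrance, whereas it promotes closure from the ε-position. Applying that warning to beads is an extrapolation, so check a small portion first.

Load Nα-Cbz-protected lysine through its side-chain amine by reductive amination. Phosphonoacetylate the resulting secondary amine, couple the amino alcohol to the lysine carboxyl group, oxidize, and cyclize with Zn(OTf)₂, TMEDA and triethylamine.

Even with the right anchor, expect substantial dimer, possibly as much as monomer. A low loading, around a quarter of a millimole per gram, may help, although the resin itself may also matter. Look for both masses after a test cleavage.

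If dimer costs too much, stay in solution with ε-Dmb. Do that for acid-sensitive side chains too, and attach them after deprotection.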